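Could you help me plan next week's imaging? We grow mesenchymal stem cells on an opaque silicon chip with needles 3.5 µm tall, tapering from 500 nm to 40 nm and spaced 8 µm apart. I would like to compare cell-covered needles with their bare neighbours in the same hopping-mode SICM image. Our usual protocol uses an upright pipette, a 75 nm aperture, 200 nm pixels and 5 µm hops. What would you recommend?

Your needle walls are only about 4° from vertical, as given by arctan[(500 − 40)/(2 × 3500)]. With tips below your aperture and pixel sizes, bare needles may never trigger the current setpoint. Your protocol could therefore show covered needles while recording only floor at their neighbours, leaving no broadened peaks to correct.

1. Above all, aim the opening more toward the walls by setting the pipette and hopping axis at θ = 33° above the chip. This can also accommodate a water-immersion objective for finding cells.
2. Increase hops beyond H/sin θ, where H is needle height. That is about 6.4 µm, so 5 µm is insufficient.
3. Plan for shadows of H/tan θ, about 5.4 µm, and rotate the chip to fill them.
4. Slope-correct the step-like profiles and calculate height as w sin θ + u cos θ, with w directed back up the pipette and u perpendicular and upward.
5. Verify shape and pitch by electron microscopy, and measure calibration-grid noise at this angle.

Supporting evidence is sparse, so rehearse on a known array and look for contact damage afterward.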